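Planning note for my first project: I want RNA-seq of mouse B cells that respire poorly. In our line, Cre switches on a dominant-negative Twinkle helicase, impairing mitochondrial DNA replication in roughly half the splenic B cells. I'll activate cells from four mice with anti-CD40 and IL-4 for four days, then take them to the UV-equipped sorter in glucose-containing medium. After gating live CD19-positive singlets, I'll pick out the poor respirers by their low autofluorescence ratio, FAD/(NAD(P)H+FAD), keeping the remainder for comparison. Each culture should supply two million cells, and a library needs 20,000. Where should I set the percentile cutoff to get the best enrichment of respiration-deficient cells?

If about half the cells are affected, I'm tempted to take the lowest 20 or 30 percent. Yield hardly constrains me, since 20,000 cells is only 1 percent of two million before losses. But any cutoff assumes that the mutant cells have lost respiration by day four, and that this puts them below their neighbors in the ratio.

The first part is plausible, because proliferation dilutes mitochondrial DNA that cannot be replicated. The second has some basis too: blocking the respiratory chain builds up fluorescent NADH and reduces flavins, lowering the ratio. Yet my cells will have had days to adapt, and with glucose available they can reoxidize cytosolic NADH by making lactate. The signal also includes NADPH. I would be measuring redox balance, which need not track oxygen consumption.

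Could the low tail actually favor healthy cells? Anti-CD40 and IL-4 produce growing blasts that increase both glycolysis and respiration. Their heavy fuel use and biosynthesis can raise NAD(P)H and lower the ratio. Meanwhile, mutant cells may stall and become stressed, with less NAD(P)H and more flavin-channel fluorescence, while still passing my live CD19 gate, though results differ between labs on whether chronic respiratory defects raise the ratio. I could then collect the best-activated normal cells, and a tighter cutoff would make things worse. All four mice would reproduce the bias, giving me a convincing expression signature of the wrong thing.

I can't tell from these facts which effect dominates, but I have plenty of cells to find out. Mitochondrial DNA per nuclear genome would give me an independent readout. It is indirect, but severe depletion is how this mutation impairs respiration.

The risk of sorting by activation state is too substantial for me to choose a percentile yet. I'll first sort a pilot day-four culture into ratio quintiles and measure mitochondrial DNA by qPCR, alongside a Cre-negative culture sorted identically. I'll set a gate only where there is strong, Cre-dependent depletion, and if no fraction is clearly enriched, I won't use this ratio for the RNA-seq.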